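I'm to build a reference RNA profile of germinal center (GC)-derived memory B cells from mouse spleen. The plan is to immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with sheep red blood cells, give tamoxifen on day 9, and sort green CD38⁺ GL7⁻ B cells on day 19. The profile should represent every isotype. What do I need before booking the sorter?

I need to know what green means here. This driver also labels activated B cells. In lymph nodes responding to protein in alum, up to about half of labeled memory has barely divided recently and may never have entered a GC. That isn't established for spleen, and labs get different results, so I'll run a pilot.

I'll stain for IgD, IgM, CD80 and PD-L2, with no-tamoxifen and vehicle-injected mice for background. If green memory is mostly switched or CD80⁺ PD-L2⁺, and green CD38⁺ GL7⁺ IgD⁺ activated cells are rare, the label is probably enough. Otherwise I'll sequence antibodies from green IgD⁺ memory. Substantial mutation throughout would support the planned sort, while many near-germline sequences would suggest a mixture.

A switched-only gate would throw away unswitched cells that the profile needs. For a mixture, then, I'll cross in Vav-tTA and tetO-H2B-mCherry and give doxycycline from day 6 to day 12, so that division dilutes mCherry. I'll sort green memory that is as mCherry-low as GC cells and describe the profile as predominantly GC-derived.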